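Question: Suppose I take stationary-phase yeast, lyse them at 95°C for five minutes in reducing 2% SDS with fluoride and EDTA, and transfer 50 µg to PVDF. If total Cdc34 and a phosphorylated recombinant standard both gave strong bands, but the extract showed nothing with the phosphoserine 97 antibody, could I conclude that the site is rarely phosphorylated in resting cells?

Best answer: You would be inferring absence in the cell from absence in a processed sample. That holds only if the processing preserves what you are detecting, and neither a readout of the whole protein nor a standard added afterwards tests that.

Here there is good reason for doubt. Hot SDS extraction can erase this particular phospho signal and spare total Cdc34, even with phosphatase inhibitors. Why it does so is unresolved. Well-phosphorylated cells could give exactly your blot, so it wouldn't even set an upper limit.

Before concluding anything, or immunoprecipitating from that extract, divide one culture and freeze both pellets in liquid nitrogen. Extract one your way. Lyse the other with glass beads in cold 1% Triton buffer containing 50 mM NaF, 5 mM EDTA and protease inhibitors, and leave it unheated. Blot 50 µg of each together. A band after bead lysis alone shows that the blank depended on preparation. If neither has one, add your standard before lysis to check recovery.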